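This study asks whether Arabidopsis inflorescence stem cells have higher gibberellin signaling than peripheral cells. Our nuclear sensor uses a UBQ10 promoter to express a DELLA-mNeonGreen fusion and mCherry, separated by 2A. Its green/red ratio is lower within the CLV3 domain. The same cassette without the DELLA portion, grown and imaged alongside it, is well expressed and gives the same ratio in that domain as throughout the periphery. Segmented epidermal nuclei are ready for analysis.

We will analyze the sensor ratios directly. A central dip is misleading when a reporter produces it without hormone-dependent degradation, as pRPS5a-driven VENUS-2A-TagBFP does in this tissue. Each design needs its own check, and our matching cassette without DELLA is flat across the regions being compared. There is therefore no spatial bias to divide out.

We will calculate R = mNeonGreen/mCherry for each epidermal nucleus and align meristems by the CLV3 domain and primordium position. Maps will show C − R, using a single constant larger than every ratio.

Each plant will contribute one value, its central median R divided by its peripheral median R. We will average these values and resample whole plants to obtain a bootstrap confidence interval. An interval convincingly below one will be reported as higher gibberellin signaling in the stem cells.

As routine validation, we will confirm that applied gibberellin lowers the ratio only in the DELLA line. Our conclusion will concern signaling, since degradation reflects receptor availability as well as hormone concentration.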